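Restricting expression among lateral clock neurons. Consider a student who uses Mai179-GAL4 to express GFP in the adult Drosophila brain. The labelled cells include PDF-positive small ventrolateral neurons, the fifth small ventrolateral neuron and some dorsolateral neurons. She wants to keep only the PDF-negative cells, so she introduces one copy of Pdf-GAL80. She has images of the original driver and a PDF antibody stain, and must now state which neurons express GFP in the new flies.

GAL80 inhibits GAL4 by binding it, so repression depends on how much of each protein a cell makes. Deleting every PDF-positive cell from the list assumes that GAL80 is sufficient in all of them. Neither promoter activity nor native protein establishes this. For instance, CRY-containing PDF-positive small ventrolateral neurons escape one copy of Cry-GAL80 under DvPdf-GAL4, whereas Pdf-GAL80 blocks that driver in the same cells. Each pairing therefore needs its own check.

The student first records driver strength and PDF staining for every group. She predicts loss in moderately driven PDF-positive cells and retention in PDF-negative cells, and marks the brightest PDF-positive cells as uncertain.

She next images the final genotype alongside siblings lacking GAL80, using PDF and PER staining to locate neurons independently of GFP. She examines the PDF-positive dorsal projection as well as the somata, since small changes in cell counts are unreliable. If GFP persists in PDF cells, she tries a second copy and images again. Her statement, and any later behavioural interpretation, follows those images.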